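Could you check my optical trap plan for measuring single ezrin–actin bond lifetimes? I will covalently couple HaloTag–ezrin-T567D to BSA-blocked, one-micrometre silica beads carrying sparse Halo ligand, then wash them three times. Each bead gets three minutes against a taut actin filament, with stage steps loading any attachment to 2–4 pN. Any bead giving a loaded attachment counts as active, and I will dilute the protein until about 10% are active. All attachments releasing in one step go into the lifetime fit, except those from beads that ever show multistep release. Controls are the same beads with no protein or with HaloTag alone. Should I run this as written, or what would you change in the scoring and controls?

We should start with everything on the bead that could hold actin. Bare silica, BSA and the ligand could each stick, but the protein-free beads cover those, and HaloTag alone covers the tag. But is every ezrin on the bead held by its tag? A Halo linkage will survive 2–4 pN, yet some fusion protein could simply adsorb to the BSA, and surviving three washes does not mean it can bear a load. Such a molecule could bind actin and then peel off the bead in one clean step. We would count the bead as active and record the anchor's lifetime as the bond's. Neither control would warn us, because neither contains ezrin.

The two cases differ in what happens next. A coupled molecule stays and can bind again, whereas one pulled off is gone. A bead with only one event also has almost no chance to fail our multistep test. We cannot work out how common these beads will be, so that has to be measured.

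We should change the scoring: count a bead as active, and fit its lifetimes, only if it binds repeatedly, listing one-off beads separately. Keep the 10% target, multistep exclusion and existing controls. Since adsorbed ezrin is a risk, also incubate ligand-free beads with the full fusion and check that they almost never pass.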